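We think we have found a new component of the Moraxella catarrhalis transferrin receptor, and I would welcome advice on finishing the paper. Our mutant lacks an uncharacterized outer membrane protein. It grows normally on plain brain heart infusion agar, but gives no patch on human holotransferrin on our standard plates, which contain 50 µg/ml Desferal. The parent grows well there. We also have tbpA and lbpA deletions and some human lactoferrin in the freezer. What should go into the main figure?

Your whole claim rests on one high chelator concentration. At 50 µg/ml, losing an accessory transporter such as CopB can abolish growth on transferrin even with the receptor genes intact.

Make the main figure a Desferal series from 10 to 50 µg/ml, with all four strains on both iron-loaded proteins. Spread 100 µl of log-phase cells at OD600 0.05 and spot 5 µl of each protein at 50 mg/ml, including buffer and non-host transferrin controls. Suspend each patch in 1 ml of buffered saline and read OD600 for five or six replicates.

For each protein, interpret only the span where its receptor deletion fails and the parent flourishes. These limits vary, so use your own. Do not simply drop to the first lawn-free plate, where receptor-independent feeding can make even TbpA look unnecessary.

If your mutant retains growth where ΔtbpA has none, or also struggles on lactoferrin, suspect an indirect contribution. If it matches ΔtbpA throughout and uses lactoferrin normally, a receptor role remains plausible. Follow either outcome with complementation and double mutants.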